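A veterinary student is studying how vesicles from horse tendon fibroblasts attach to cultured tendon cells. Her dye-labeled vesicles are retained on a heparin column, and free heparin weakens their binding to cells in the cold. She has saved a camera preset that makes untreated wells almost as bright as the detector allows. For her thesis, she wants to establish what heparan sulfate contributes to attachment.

Both of her clues come from heparin, and her preset leaves room only for the signal to fall.

**1. Why can she not yet call heparan sulfate (HS) the attachment site?**

Heparin carries more sulfate than HS, binds a wider range of proteins, and may clump vesicles. It can therefore block attachment even where native HS is an obstacle. When fibroblast vesicles meet fibroblasts, taking HS off either partner can increase binding roughly 2- to 2.5-fold. Her preset would flatten such an increase into apparently little change.

**2. How should she make the measurement?**

She should first replace the preset, choosing exposure on a digested pilot and confirming linearity from about one tenth to five times control.

Cells receive heparinases I and III at 1.2 and 0.6 milliunits/mL for an hour at 37°C, adjusted until immunostaining shows removal. Mock and chondroitinase ABC wells run alongside, and a known HS-dependent ligand should lose most of its binding after heparinase.

Separately, labeled vesicles receive half those concentrations overnight at room temperature. She repurifies digested and mock vesicles by size exclusion, verifies HS loss by ELISA, checks that size and brightness are unchanged, and equalizes counts.

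She then applies about 5 × 10^10 vesicles/mL for an hour at 4°C, washes, fixes, and images. Using one threshold per experiment, she finds integrated fluorescence per nucleus, computes exp(mean(ln(treated/mock))) over independent pairs, and t-tests the log ratios against zero.

**3. What may she conclude?**

Less binding supports an attachment role, whereas more supports a barrier. After an increase, she can screen immobilized matrix proteins, such as collagen I and fibronectin, and then remove candidates from cells. Evidence for the barrier is narrow and reports conflict, so she must determine the direction in horse cells herself. Neither outcome tells her about uptake.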